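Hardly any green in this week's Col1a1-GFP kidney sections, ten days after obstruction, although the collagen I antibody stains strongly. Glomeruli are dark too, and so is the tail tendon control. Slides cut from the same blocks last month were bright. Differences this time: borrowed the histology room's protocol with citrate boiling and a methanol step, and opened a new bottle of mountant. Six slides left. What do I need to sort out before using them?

The borrowed protocol is by far the likeliest cause. Boiling in citrate denatures GFP, and methanol can also destroy its fluorescence, while collagen staining survives both. Dark glomeruli and tendon, which should be green regardless of obstruction, point to a technical loss, and last month's slides show that the blocks were good. The mountant is a distant second, followed by deterioration if the sections have been stored warm or for a long time.

You can settle this with one slide, or a fresh tendon section if you have any block left. Wash it in PBS, coverslip it in PBS and image it at last month's settings. If it's bright, remount it in the new mountant and look again after an hour and the next morning. If it stays bright, the protocol was to blame, and if it fades, replace the bottle. If it's dark even in PBS, check the microscope with a known fluorescent sample, then cut fresh sections.

For the rest, go back to last month's method, with no heat or alcohol. Assuming these are fixed cryosections, permeabilise in 0.1 to 0.2% Triton X-100 for 10 minutes, block in 5% serum for an hour, and incubate with the collagen I antibody overnight at 4°C. Use a far-red secondary and an aqueous mountant. Collagen I usually stains well in frozen sections without retrieval, but confirm that on your test slide before committing the other five.

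If the collagen antibody does need retrieval, keep the citrate and detect the reporter with an anti-GFP antibody. A chicken polyclonal at about 1:500 to 1:1,000 is a usual starting point. Include a section without primary, because obstructed kidney has plenty of tubular autofluorescence.

Don't throw out this week's slides, since the GFP protein is probably still there. Soak the coverslips off in PBS and stain with anti-GFP, using a host species and channel distinct from the collagen stain. That may rescue the experiment without touching your last slides.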